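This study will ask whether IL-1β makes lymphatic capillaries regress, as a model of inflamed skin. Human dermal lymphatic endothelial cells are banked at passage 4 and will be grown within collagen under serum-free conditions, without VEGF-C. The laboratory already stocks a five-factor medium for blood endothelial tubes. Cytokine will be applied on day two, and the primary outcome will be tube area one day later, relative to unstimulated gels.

Regression can be measured only if tubes form first. The blood endothelial medium alone leaves these cells mostly as cords that appear to disintegrate unprovoked, so the essential step is to supply four supporting drugs from the outset.

1. We will embed 2 million cells/mL in 2.5 mg/mL collagen I and polymerize for 30 minutes.
2. Medium 199 will contain insulin-containing Reduced Serum Supplement II, FGF-2 at 50 ng/mL, and IL-3, SCF and SDF-1α at 40 ng/mL each.
3. We will add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin, and feed immediately. Vacuoles, lumens and branched networks are expected over 48–72 hours.
4. Control gels will receive factors only. Time-lapse imaging from seeding will separate failure to form from collapse.
5. At 48 hours, we will renew factors and drugs and add IL-1β or vehicle.
6. Positive controls will receive TNFα and IFNγ at 10 ng/mL each plus 1 µg/mL thrombin for 24 hours, which overcomes the drugs. In a protection arm given this challenge, 10 µM TCS HDAC6 20b will replace tubacin, and 25 µM SB415286 will be added.
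7. Parallel gels will have the drugs withdrawn at 48 hours and receive IL-1β or vehicle.
8. At 72 hours, we will fix, stain for CD31, verify lumens in confocal cross-sections and measure tube area at predetermined positions.

Each stimulated group will be compared with its matching unstimulated group. IL-1β is not expected to cause regression with the drugs present, but that would not establish insensitivity, because they also shield blood endothelial tubes from it. The withdrawal pair addresses this masking.

The method has mainly image-based support from one laboratory and no numerical effect size, so a pilot will guide replication. Conclusions will cover only these cells and 72 hours. Any simplification will require omitting the drugs individually first.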